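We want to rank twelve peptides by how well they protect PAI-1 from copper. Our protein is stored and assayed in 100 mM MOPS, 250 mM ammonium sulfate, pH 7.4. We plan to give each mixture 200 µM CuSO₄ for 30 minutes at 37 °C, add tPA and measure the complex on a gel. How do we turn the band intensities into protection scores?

The ammonium sulfate that preserves PAI-1 also suppresses its inactivation by copper. Halving activity in 30 minutes takes roughly 150 µM copper at 100 mM salt, but over 1000 µM at 250 mM.

Let F be activity relative to a matched copper-free control. Protection is the share of loss prevented: (F with peptide − F without)/(1 − F without). In your buffer that denominator is small, so noise dominates.

Therefore, keep the stock cold in high salt, but challenge at 100 mM, counting salt from the peptides. Titrate copper there to confirm substantial loss before ranking anything.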